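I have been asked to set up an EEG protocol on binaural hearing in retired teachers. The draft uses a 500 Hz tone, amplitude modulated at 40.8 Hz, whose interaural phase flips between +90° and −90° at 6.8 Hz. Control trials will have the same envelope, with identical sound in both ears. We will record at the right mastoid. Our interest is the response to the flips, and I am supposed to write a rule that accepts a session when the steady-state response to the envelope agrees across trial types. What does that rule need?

First of all, it needs good recordings to agree, and with this stimulus I can't expect that. Switching at 6.8 Hz makes the measured 40.8 Hz auditory steady-state response (ASSR) larger on average than in the diotic control, identical envelopes notwithstanding. The switching response has its sixth harmonic at exactly 40.8 Hz, which perhaps supplies the extra amplitude. As drafted, my rule would risk sending people home with perfectly good sessions marked as failures.

Would longer epochs help? No resolution can split two components at the same frequency.

Do we need 40.8 Hz, then? We only want the ASSR as a check, so I am free to move it. At 81.6 Hz the conditions show no detectable difference. The switching response also grows, though I shouldn't budget for a better signal-to-noise ratio.

In the pilot I'll confirm that the ASSR stands well above noise. Two poor recordings can agree too, so the rule will also cover noise in nearby nonharmonic bins and artifact rejection rates. I'm changing the modulation to 81.6 Hz and leaving the flips at 6.8 Hz.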